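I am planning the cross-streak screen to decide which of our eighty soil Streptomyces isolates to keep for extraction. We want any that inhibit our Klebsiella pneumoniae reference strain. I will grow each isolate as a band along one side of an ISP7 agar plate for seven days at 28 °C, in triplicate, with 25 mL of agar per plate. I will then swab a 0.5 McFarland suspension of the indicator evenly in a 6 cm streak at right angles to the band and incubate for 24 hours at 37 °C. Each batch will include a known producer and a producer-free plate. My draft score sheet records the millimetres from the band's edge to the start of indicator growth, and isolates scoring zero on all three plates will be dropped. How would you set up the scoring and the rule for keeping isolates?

Your two possible mistakes have unequal costs. Keeping a useless isolate wastes an extraction, while dropping a producer loses it for good. A week of Streptomyces growth can deplete nutrients or shift the pH enough to mimic inhibition, but testing the extracts will sort that out. Your fixed agar volume and inoculum limit plate variation, and the producer-free plate will show whether Klebsiella grows properly on ISP7. So the score that deserves the most scrutiny is zero.

What could an active isolate's plate look like and still earn a zero? Your measurement stops at the first indicator growth, so it assumes that inhibition is complete and begins at the band. A compound present at a modest concentration could thin the streak for centimetres without clearing it. A few resistant colonies could sit beside the band in an otherwise empty zone. The band also releases nutrients and enzymes and changes the nearby agar, so growth might survive close to it while failing farther out. I would expect that last pattern to be less common, but all three could be recorded as no activity.

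Triplicates would not rescue those isolates, because a pattern caused by an isolate's own chemistry should repeat on every plate. Nor would your known producer warn you, since it was presumably chosen for giving a clean conventional zone. You would discard organisms that visibly inhibit Klebsiella, and the sheet would retain no trace of it. I cannot say how many, but reading the rest of the streak takes only seconds.

I would keep the culture conditions and score the entire 6 cm against the producer-free plate. Record where every clear or distinctly thinned stretch begins and ends, counting a wholly clear streak as at least 60 mm, and photograph each plate so doubtful calls can be revisited. Keep any isolate showing suppression at a similar position on at least two plates, whether or not it touches the band. Repeat those with one positive plate, and drop only those whose three streaks resemble the control throughout.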